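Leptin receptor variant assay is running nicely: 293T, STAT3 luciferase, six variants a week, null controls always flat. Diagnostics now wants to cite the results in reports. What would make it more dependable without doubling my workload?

The best investment is a one-off calibration against variants of known clinical significance. Flat nulls show that you can detect complete loss, but diagnostics needs to know how well you separate benign from pathogenic. Under the ClinGen recommendations for functional evidence (PS3/BS3), at least eleven such controls, mixing both classes, can support moderate strength. Have diagnostics choose about six of each, classified without functional data and including pathogenic missense variants, ideally one with a mild folding defect. Run them blinded three times, then fix your normal, abnormal and indeterminate ranges.

For routine plates, carry wild type, empty vector, a null and one partial-loss variant, which will reveal drift that a null cannot. Normalise to co-transfected Renilla if you don't already, and express results relative to wild type on the same plate. Set acceptance limits from your past runs and chart the controls. Reportable variants should have three transfections on separate days, using two fully sequenced plasmid preparations, because a bad prep looks just like loss of function.

The main biological risk is a falsely normal result, since overexpression and saturating leptin can hide partial defects. Before calibrating, titrate receptor DNA to below the plateau, then settle on vehicle, a dose near the EC50 and a saturating dose. Save full curves and surface staining for borderline results or those that conflict with the phenotype. If there are too few known controls, the assay may still count as supporting evidence.

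A protein-production line like 293T may also make a defective variant look normal in both signalling and surface staining, possibly by folding it better than other cells do. Nulls cannot reveal this, and whether it affects the leptin receptor is uncertain. Before reporting variants as normal, retest them in batches in an unrelated non-production line, preferably neuronal, with the same reporter, timing and controls. Report disagreements as indeterminate.

To keep the work down, apply the full replication only to variants going into reports, freeze a large mycoplasma-tested cell bank, and aliquot a single leptin lot. Write a short, versioned protocol and standard report wording, stating that a normal result covers only STAT3 signalling from cDNA in the lines tested and does not exclude a splicing defect. Show both to the diagnostic quality manager before you start, as their accreditation may require records that are painful to reconstruct later.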